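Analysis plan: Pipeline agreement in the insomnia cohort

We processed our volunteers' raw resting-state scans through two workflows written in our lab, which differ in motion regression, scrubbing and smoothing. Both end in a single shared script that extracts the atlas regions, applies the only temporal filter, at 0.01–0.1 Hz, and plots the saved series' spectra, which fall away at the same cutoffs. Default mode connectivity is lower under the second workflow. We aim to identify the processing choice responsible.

The usual approach is to list the documented differences and test the likeliest first. Its weakness is that documentation can describe a step that never ran. In the ABIDE release, NIAK's "filtered" series duplicate its unfiltered ones, while the other three pipelines are band-passed. With inherited outputs, one therefore compares variants, inspects spectra and measures the gap left after matching filters.

Here, one script of ours filters both sets of series, and their spectra agree. There is no filtering mismatch to estimate, so we will proceed directly to the three known differences.

1. We will use the same participants and atlas in every comparison, because changing the atlas can itself alter apparent network structure.

2. We will transform each correlation as z = arctanh(r) and average the edges within each network. The baseline gap will be each participant's value under the first workflow minus their value under the second.

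3. Starting from the second workflow, we will substitute the first workflow's motion regression and rerun it. We will then restore that setting and do likewise for scrubbing and for smoothing. The shared script will stay fixed.

4. For each substitution, we will subtract the new gap from the baseline gap and report the mean change with a confidence interval across participants. These changes need not sum to the whole gap, because steps can interact.

5. We will calculate mean within-network correlation minus mean between-network correlation for every run. This distinguishes sharper networks from a general rise in correlation. A value near zero will prompt a check of region ordering and alignment before interpretation.

Our report will rank the three choices by their measured effects on the default mode gap. Any remainder will be described as unexplained, and we will attribute it to a combination of settings only after running that combination.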